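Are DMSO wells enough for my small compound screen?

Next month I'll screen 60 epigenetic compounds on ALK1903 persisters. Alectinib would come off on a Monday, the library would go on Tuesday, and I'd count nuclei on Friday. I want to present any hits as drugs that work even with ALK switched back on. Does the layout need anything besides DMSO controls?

It needs wells for a western blot, because ALK won't be back on by Tuesday. Its phosphorylation stays low a day after alectinib removal in these cells, recovering by around a fortnight. Counting nuclei in DMSO wells won't show you that.

Collect spare DMSO wells on Tuesday and Friday. Probe for phosphorylated and total ALK, with never-treated parental cells and on-drug persisters in neighbouring lanes. Save "works with ALK active" for an assay where you've confirmed near-parental phosphorylation, and present this screen's hits as found in alectinib-free medium while ALK phosphorylation was still low at dosing.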